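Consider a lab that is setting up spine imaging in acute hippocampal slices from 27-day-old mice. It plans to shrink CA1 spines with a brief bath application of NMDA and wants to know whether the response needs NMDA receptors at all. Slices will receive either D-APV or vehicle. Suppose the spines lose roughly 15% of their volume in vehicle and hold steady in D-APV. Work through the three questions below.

Get D-APV into the bath before the NMDA arrives, and compare those slices with vehicle slices handled identically. All three answers rest on that comparison.

Question 1. How should the lab carry it out?

Answer. Equilibrate each slice in vehicle or the lab's usual blocking concentration of D-APV, and keep that treatment present throughout. Image a stretch of dendrite to establish baseline spine volumes. Apply 20 µM NMDA for 3 minutes, then return to the same spines over the next hour. Divide each spine's final volume by its starting volume, average within each slice and compare the treatments. Use the same solution changes and imaging schedule for both groups, so that handling cannot account for a difference.

Question 2. When does an inhibitor give the wrong answer in this assay, and is this such a case?

Answer. The trouble comes when someone asks whether GluN2B is required and relies on Ro 25-6981. In juvenile mouse slices, that drug can halve synaptic NMDA receptor current while leaving shrinkage untouched, although shrinkage does require GluN2B. The process depends on agonist binding and the subunit's cytoplasmic tail, with no need for ion flow, so reduced current does not prove that the signal was interrupted. That subunit question is tested with 2 µM conantokin-G, present from 40 minutes before recording to the finish. This lab, however, is assigning no subunit. D-APV prevents agonist binding at the glutamate site across NMDA receptor subtypes, which suits a question about the receptor class as a whole.

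Question 3. What should the lab conclude from the supposed readings?

Answer. The straightforward interpretation is correct. Spines shrink when NMDA can bind its receptors and keep their size when it cannot. No subunit-selective drug is needed to support that statement. The lab should keep its D-APV design and conclude from such readings that shrinkage requires NMDA receptors.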